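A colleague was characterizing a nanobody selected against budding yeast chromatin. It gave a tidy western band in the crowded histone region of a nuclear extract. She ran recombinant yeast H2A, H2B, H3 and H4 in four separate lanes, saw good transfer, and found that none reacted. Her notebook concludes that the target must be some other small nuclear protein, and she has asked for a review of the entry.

Histones are not yet excluded. Partners that overlap in a gel may reassociate on the membrane, so one tidy band can reflect an epitope requiring a heterodimer. Repeat the blot under the original conditions, adding equimolar H2A plus H2B, H3 plus H4, and all four beside the singles. Hold each histone's amount constant. A reactive pair with blank components indicates partner dependence. Confirm it by overlay, incubating each blotted histone with soluble partner or buffer before washing and probing, and by ELISA comparing assembled complexes with their subunits.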